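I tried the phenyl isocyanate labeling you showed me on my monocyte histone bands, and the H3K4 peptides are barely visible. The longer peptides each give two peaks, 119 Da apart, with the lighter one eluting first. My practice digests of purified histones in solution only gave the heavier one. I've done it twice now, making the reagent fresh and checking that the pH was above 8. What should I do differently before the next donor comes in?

Your PIC labeling is incomplete. The lighter peak lacks the 119 Da label, and unlabeled H3K4 peptides barely stick to C18. The likeliest cause is using the in-solution recipe (1% PIC, 60 minutes), which under-labels gel extracts even at the right pH. Carryover may consume the reagent, though that's unproven.

1. Raise both the PIC and the time, since longer incubation alone may not fix it. Extract without formic acid, concentrate, and bring to 10 µL in 100 mM TEAB. In a fume hood, add 3 µL of fresh 5% (v/v) PIC in dry acetonitrile. Incubate for 90 minutes at 37 °C. Repeat the addition if needed, then acidify and dilute to about 2% acetonitrile before C18.

2. Ammonium bicarbonate can compete if you digest in it. Use 50 mM TEAB for the last washes and the trypsin. For existing extracts, dry completely and redry twice from water.

3. Tris and glycine from the gel can also compete. Before digestion, wash the diced pieces three or four times, alternating water and acetonitrile.

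The stronger recipe is a starting point. Before the donor comes, run your purified histones on a gel and compare your current method with 5% PIC for 90 minutes, with and without extra washes plus TEAB. Look for over 95% heavier peak and the return of H3K4. If it still fails, acid-extract the monocyte histones and digest in solution. You can snap-freeze the washed donor cells at −80 °C until the method works.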